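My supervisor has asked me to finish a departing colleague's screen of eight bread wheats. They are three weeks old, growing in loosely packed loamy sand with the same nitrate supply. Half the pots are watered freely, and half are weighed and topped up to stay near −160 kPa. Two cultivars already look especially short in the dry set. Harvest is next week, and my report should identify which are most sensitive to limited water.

I should measure soil strength, and test its effect separately, before blaming water for those short plants. Loose loamy sand can go from about 0.3 MPa to nearly 1 MPa with moderate drying. At 0.75 MPa, I would expect well-watered wheat to lose a tenth or so of its leaf length and a quarter to half of its tillers. This screen could mostly be sorting cultivars by their response to impeded roots.

Before harvest, I will push a 2 mm, 30° cone penetrometer into wet and dry pots. At harvest, I will compare root diameters, since thicker roots in dry soil would suggest impedance.

The most telling step needs fresh seedlings. I will stand sand columns in nutrient solution, keeping the water table 30 cm below the top. Half will carry 17 kg on a 14 cm disc, and half will carry foam dummies. Plant size can differ greatly between systems, so I will compare stressed-to-control leaf length ratios.

If the same two come last, hardening is the likely explanation, though the evidence is indirect and limited to young plants. For now, my report will say that they are sensitive to moderate soil drying and that sensitivity to water shortage has not been shown.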